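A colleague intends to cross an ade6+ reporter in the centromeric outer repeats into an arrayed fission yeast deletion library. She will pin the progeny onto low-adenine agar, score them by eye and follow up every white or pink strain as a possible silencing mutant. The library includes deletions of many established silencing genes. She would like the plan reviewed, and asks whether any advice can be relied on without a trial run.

She should add plates without adenine and choose strains by growth. Both readouts catch strong defects about equally well, but intermediate growth is richer in known silencing genes than pink colour is. Her plan would give her nearly twice the follow-up without recovering more known genes.

She can adopt growth as her default without a pilot. She can also count on needing RT-qPCR of native centromeric transcripts, since only about half of unannotated hits derepress the repeats.

The size of growth's advantage is less certain, and the cut-off needs checking, which the screen's own plates allow. She should score both readouts from 1 for strong derepression to 4 for wild type, and see that a mild control such as sir2Δ separates from wild type. For each readout and class, she then divides known silencing genes by total strains. Starting with growth classes 1 and 2, whatever their colour, she extends the list until known genes stop appearing and confirms that mild mutants are included.

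Unless those fractions favour colour, she should proceed with the growth list.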